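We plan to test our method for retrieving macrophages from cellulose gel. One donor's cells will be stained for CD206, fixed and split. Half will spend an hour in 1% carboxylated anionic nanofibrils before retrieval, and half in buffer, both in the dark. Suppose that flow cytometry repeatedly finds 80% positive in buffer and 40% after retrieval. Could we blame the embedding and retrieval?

Donor variation is the familiar objection, but both halves come from one preparation. More striking is that the result would come from a material picked for its charge, when equally negative surfaces can steer cells quite differently. Living monocytes become about 40% CD206-positive in carboxylated cellulose and about 80% in phosphorylated cellulose, so your figures look familiar. Whatever its unknown mechanism, though, that difference requires cells that can differentiate.

Yours are fixed before they touch the gel, so weak induction cannot explain anything. You could conclude that the handling loses positive cells preferentially or reduces their detectable signal. Keep your present gel, count the cells recovered, and adjust the retrieval until the two halves agree.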